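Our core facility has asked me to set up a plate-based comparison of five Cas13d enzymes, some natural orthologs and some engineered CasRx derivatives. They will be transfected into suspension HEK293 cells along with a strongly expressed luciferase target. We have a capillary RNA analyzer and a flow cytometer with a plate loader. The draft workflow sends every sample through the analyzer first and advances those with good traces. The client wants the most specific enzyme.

That first filter has to go, because it could discard the best candidate. A capillary trace mostly reports on rRNA, just as a gel does, and rRNA cutting does not follow messenger damage across orthologs. A fairly clean enzyme like hfCas13d can produce extra peaks, while DjCas13d can pass despite widespread expression changes. Integrity scores may miss even the peaks.

All five will therefore go to the cytometer. I will use one backbone carrying untargeted mCherry, matched spacers on the appropriate direct repeats, and quadruplicate wells for luciferase and non-targeting guides. At 48 hours I will take mean red fluorescence across live single cells and subtract the untransfected value. Gating on red cells would hide those that lost the most reporter.

Each enzyme's score is its targeting value over its non-targeting value. Among those with similar luciferase knockdown, I want the score nearest one, supported by the enzyme-by-guide interaction in a two-way ANOVA. This readout has been checked for very few enzymes, so I will recommend sequencing the finalists against their own controls.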